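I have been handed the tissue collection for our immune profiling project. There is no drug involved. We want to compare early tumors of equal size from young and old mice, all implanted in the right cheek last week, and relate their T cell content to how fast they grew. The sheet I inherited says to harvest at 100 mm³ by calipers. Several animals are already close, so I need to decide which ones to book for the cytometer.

I must get these mice scanned before choosing any for harvest. At this stage the tumor is embedded in muscle, and the calipers span both. I could collect a "100 mm³ tumor" and end up profiling little more than normal cheek. A blinded second measurer would be pinching the same muscle.

My sequence will be as follows.

1. I will arrange cone-beam CT without contrast, with 0.2 mm voxels and five mice per scan.
2. Since I cannot reliably outline tumor against muscle by eye, I will use the untouched left cheek as an automatic reference. The script must threshold teeth and bone for landmarks, straighten the head, and register it to its reflection.
3. It must then subtract the healthy side, filter the map of excess thickness, and sum the volume, correcting for changes in voxel size caused by warping.
4. I will look over the overlays, then reposition and rescan some animals to learn my repeat error.
5. I will have tumor-free cheeks of both ages measured blind by CT and calipers to see what each reports when nothing is there.
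6. I will pick a new harvest size above the CT floor. Reaching 100 mm³ on a scan may take considerably longer, so the cytometer booking may move. Any division between assays will be randomized within blocks of scanned volume.
7. I will calculate growth ratios from scans alone, using starting values comfortably above repeat error, and plot the caliper-minus-CT difference against size as we go.

If I cannot get scanner time, I will harvest on one fixed day and abandon both the growth ratios and the claim of matched sizes. That fallback seems logical but is untested. Support for the CT approach is also narrow, and repeatable volumes are not necessarily accurate, so my own checks matter.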